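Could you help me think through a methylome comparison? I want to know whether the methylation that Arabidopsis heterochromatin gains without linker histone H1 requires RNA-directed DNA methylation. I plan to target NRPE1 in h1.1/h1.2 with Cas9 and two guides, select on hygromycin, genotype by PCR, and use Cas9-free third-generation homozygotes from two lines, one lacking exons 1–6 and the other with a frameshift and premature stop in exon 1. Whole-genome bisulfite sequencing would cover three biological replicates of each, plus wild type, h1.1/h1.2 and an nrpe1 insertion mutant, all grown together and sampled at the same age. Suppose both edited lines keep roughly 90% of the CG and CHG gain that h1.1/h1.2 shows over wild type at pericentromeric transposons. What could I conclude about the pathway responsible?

An exon 1 frameshift can sometimes be bypassed by translation from a downstream start codon, so residual NRPE1 is worth a thought. Your other allele, however, removes exons 1–6, including conserved N-terminal sequence needed to build a working polymerase. A shortened product is very unlikely to function, and two such different lesions would hardly leave enough activity to give the same 90% retention. I would treat both as nulls. Your methylomes will also show this directly, as CHH methylation at canonical RdDM targets should collapse as it does in the insertion mutant.

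You could conclude that the great majority of the extra CG and CHG methylation at pericentromeric transposons in h1.1/h1.2 persists without Pol V, and so does not require ongoing RNA-directed DNA methylation. Cas9-free third-generation homozygotes have been through ample cell divisions to dilute any methylation that was not being actively maintained. Since you are editing plants that already lack H1, the claim concerns keeping the gain, rather than how it first arose.

The likeliest explanation is that removing H1 gives the maintenance enzymes better access to heterochromatin, with MET1 acting at CG sites and CMT3, aided by CMT2 and H3K9 methylation, at CHG sites. Those assignments follow from the enzymes' known specificities, and your comparison would not test them individually. The remaining 10% or so could be a small RdDM contribution, if it exceeds the variation among replicates.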